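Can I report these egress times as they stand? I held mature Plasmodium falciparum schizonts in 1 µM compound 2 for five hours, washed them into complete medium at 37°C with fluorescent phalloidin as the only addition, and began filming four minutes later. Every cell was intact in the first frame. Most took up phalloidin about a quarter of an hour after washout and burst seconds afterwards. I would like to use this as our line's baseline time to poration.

Yes. Such timings become suspect when E64 is added to keep porated cells from bursting, because it can also delay vacuole rupture and poration, roughly doubling their time from washout. Reports of that delay are mixed, so check it in a separate dish if you ever use E64. Your medium contained only added phalloidin, and the cells went on to burst, so the concern does not apply. Report the distribution of times from washout, along with the fraction that never ruptured, and use it to choose future recording windows.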